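Five minutes after enzyme goes into a simulated digestion of a medium-chain lipid formulation, much of the drug can have left the aqueous phase. Within the hour, a good deal may be back. Possibly the early digestion products briefly overwhelm the medium's capacity to solubilise them. What I take from this reading is that an endpoint puts no bound on the excursions before it.

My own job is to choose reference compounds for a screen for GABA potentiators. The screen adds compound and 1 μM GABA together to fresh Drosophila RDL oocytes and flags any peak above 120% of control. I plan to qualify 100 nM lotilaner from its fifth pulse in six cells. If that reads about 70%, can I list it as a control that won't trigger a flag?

I'd be using a settled value to vouch for everything preceding it, although a temporary swing would already have ended. My fifth pulse matches the hour-old digest, and my first matches the five-minute sample. The chemistry is unrelated, so the digest can't tell me which way a swing would go. An upward one would have us rejecting sound screening runs because the negative control scored as a hit.

With lotilaner it does go upward. First contact alongside low GABA gives a peak of roughly 130%, with wide scatter, and inhibition to roughly 70% appears only from the second pulse. The proposed result therefore wouldn't qualify it.

I'll test candidates on unexposed cells, using five 30-second baseline pulses at one-minute intervals and five co-applications, and compare every peak individually with the last control. For an antagonist that shouldn't trip the flag, I'll start with fipronil, which reduces even the first response.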